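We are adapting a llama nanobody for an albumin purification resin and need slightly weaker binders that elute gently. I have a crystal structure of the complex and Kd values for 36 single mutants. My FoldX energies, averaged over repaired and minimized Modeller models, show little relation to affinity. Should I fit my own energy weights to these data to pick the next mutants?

Hold off on fitting. With 36 measurements you could easily overfit or get physically meaningless weights, and you have not yet shown that FoldX is at fault. It sees only the coordinates Modeller supplies. If those share a flaw, repairing side chains and averaging may leave it intact.

Put a quarter of your mutants aside. Rebuild the original nanobody complex and all mutants in Rosetta, about 20 models apiece, and match that number in Modeller. Use one crystal template and one minimization protocol throughout. Run FoldX, including its repair step, and a couple of other fast scores on both collections.

For each combination, correlate the mutants' average scores with RT ln Kd. Resample mutants with replacement to see whether the best combination stays ahead, then check it on the quarter you saved.

A different builder can turn a weak correlation into a useful one. The evidence comes from a single antibody system, so your comparison is the test for this nanobody. Whatever wins, express a generous, varied selection and measure elution directly.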